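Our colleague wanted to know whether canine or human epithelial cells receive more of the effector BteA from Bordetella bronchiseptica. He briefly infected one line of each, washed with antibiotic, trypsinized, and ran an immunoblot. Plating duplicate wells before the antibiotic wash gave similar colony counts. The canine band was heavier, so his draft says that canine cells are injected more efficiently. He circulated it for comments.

Count intracellular and extracellular bacteria separately before keeping that sentence. Matching colony totals can conceal a severalfold difference in entry, and bacteria that have entered contribute protected BteA, whether they retain it or secrete it. They could account for the whole difference between lanes.

Repeat the infection on chamber slides with identical medium, dose, and duration, plus an earlier point before cells round. Stain exposed bacteria with a surface antibody. After fixation and permeabilization, stain every bacterium with a different fluorophore. Those showing only the later stain are intracellular. Tally both classes per cell in around 150 cells per condition, drawn from independent infections.

Place the canine-to-human band ratio beside the ratio for each class. Should it resemble the intracellular ratio, revise the draft to describe greater cell-associated BteA accompanying greater internalization. Normalizing to extracellular bacteria will not rescue the original claim, because the intracellular contribution stays in the band. Should entry prove minimal or alike, the injection interpretation is defensible. These counts provide only correlative evidence and cannot show what fraction of BteA has left the bacteria.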